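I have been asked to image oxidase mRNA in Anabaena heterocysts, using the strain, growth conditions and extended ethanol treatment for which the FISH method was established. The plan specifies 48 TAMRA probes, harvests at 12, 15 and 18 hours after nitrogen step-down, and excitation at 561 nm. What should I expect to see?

These probes must get into cells that are laying down a wall, and poor entry can pass for a scarce target. I am reminded of DNA in thick fixed sections resisting a restriction enzyme, possibly because the enzyme cannot diffuse in.

For that to mislead me, the barrier must already be tight at harvest. Heterocysts do go blank at 24 hours, probably because of the new envelope, and mature ones label again at 48. A longer series would have to continue past that gap without mistaking late positives for new proheterocysts.

But my last harvest is at 18 hours, and under these very conditions labeling is reliable until about 20. I expect patches along the inner thylakoid face of developing cells. I will run the three harvests as written, with the usual stage-matched unprobed controls.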